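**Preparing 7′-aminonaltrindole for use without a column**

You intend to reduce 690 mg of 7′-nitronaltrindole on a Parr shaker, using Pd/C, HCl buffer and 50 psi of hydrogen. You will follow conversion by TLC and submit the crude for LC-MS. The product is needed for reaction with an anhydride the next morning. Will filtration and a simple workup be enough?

**What to expect.** These conditions give a monochlorinated byproduct along with the amine. Filtration will not separate them, and loss of the starting spot on TLC says nothing about which amine formed. The impurity costs product and could react with your anhydride. How much forms is uncertain.

**Likely source.** The chlorine probably comes from the buffer. Its position and the way it enters remain unresolved.

**Preferred remedy.** Raney nickel with hydrazine gives a good yield of clean amine without a column.

1. Set up in a hood, because hydrazine is toxic and the catalyst is pyrophoric.
2. Dissolve the 690 mg in 30 mL of ethanol, with no HCl.
3. Introduce 2 teaspoons of wet Raney nickel a little at a time.
4. Add 561 μL of hydrazine (7.7 equivalents) dropwise.
5. Stir at room temperature under nitrogen for 1 hour, letting evolved gas escape.
6. Confirm conversion, filter while keeping the cake wet, and concentrate the filtrate.

**If you must use palladium.** Try acetic acid in place of HCl. It gives a good yield and ought to stop the chlorination, subject to checking your crude. Use the free base as a precaution, since a hydrochloride reintroduces chloride.

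**Testing the palladium conditions.** Take two small portions of free base to full conversion, one in your buffer and one in acetic acid. Inspect both crudes by positive-ion LC-MS for a peak separate from the amine, with m/z 464 and 466 at 3:1. This identifies chlorination but neither its site nor its cause.

- If only the buffer sample has it, abandon HCl.
- If both have it, investigate stray chloride or a chlorinated precursor.
- If neither has it, continue and retest at full scale.

For tomorrow's acylation, use the nickel procedure.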